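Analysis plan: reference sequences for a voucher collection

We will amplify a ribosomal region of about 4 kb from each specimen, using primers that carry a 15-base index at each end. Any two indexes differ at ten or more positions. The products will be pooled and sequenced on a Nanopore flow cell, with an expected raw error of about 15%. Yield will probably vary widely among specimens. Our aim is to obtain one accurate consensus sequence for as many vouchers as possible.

We will assign a read only when both indexes match with at most two edits each, and we will make up shortfalls in depth by further sequencing.

The tag spacing appears to permit four edits, since 2k + 1 ≤ d holds for k = 4 and d = 10. That rule covers only correctly located tags with at most k errors. Noisy tags can carry more, searches can hit flanking sequence, and indels shrink the distance between tags. Four edits can therefore mix specimens enough to make consensuses roughly ten times less accurate.

1. We will size the run to leave at least 100 filtered reads per specimen, keeping several index combinations unused.
2. We will demultiplex with primer tolerance set separately, filter by quality and length, and count the reads.
3. Specimens with fewer than 30 reads will be retried at three edits. Those still short will be resequenced.
4. We will cluster each specimen's reads to detect mixtures. Other taxa from the pool will suggest index crossover, whereas co-amplified organisms such as fungi will persist at any threshold.
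5. We will build and polish each consensus, then compare several with independent references, with and without indels. We expect about 0.1–0.2% error.
6. For a few deeply covered specimens, we will repeatedly draw random subsamples at several depths and score each resulting consensus against its reference. If error is still falling at our planned depth, we will sequence more.

These thresholds rest on limited evidence from R9 chemistry, so we will also demultiplex at several tolerances and stay below any that causes a jump in the share of reads in unused combinations or wrong taxa. Where loosening changes a well-covered consensus, we will distrust the looser version. If strict assignment loses too many reads, later batches will use more widely separated tags of 20–30 bases.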